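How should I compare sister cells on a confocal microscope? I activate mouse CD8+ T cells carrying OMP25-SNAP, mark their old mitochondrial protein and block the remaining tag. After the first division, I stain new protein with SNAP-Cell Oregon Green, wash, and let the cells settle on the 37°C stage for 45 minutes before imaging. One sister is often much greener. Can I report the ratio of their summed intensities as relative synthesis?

Best answer: That ratio mixes synthesis with clearance. While the cells settle, mitophagy carries labeled protein into lysosomes, which degrade it and can quench Oregon Green. Sisters that made equal amounts can look different within an hour if one clears faster. Sharing a dish does not cancel this.

After staining, wash two or three times in cold buffer, spin the cells gently onto the glass, and image at once with the stage heater off. Subtract the signal of tag-negative cells and calculate your ratio from these images. Confirm that tagged cells clearly outshine both tag-negative and freshly blocked controls. If they do not, wash more or use less dye.

Keep parallel dishes at 37°C with vehicle or 20 nM bafilomycin A, added directly after staining, and image at 30, 60 and 120 minutes. A gap between sisters that opens during warming and narrows with the drug points to clearance.

Chilling is a reasoned precaution that has not been optimized, so check that your first and last fields have similar brightness.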